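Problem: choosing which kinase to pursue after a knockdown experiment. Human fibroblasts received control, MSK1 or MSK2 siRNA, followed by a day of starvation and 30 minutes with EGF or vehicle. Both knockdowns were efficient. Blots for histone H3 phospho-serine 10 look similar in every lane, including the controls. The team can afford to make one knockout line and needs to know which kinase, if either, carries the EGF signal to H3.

Likely cause: The assay may be missing the response you are trying to block. EGF raises serine-10 phosphorylation detectably on K9-dimethylated H3 in starved fibroblasts, and many S10ph antibodies are blind to that form. A phosphatase control will not reveal this. Until control cells show induction, the blots cannot rule out either kinase.

Remedy: Obtain an H3K9me2S10ph antibody and confirm on peptide spots that it detects its target while ignoring unmodified, K9me2-only and S10ph-only tails. Rerun the samples with it, conventional S10ph and total H3 on parallel blots, using BSA and loads in the linear range. Correct each mark for loading, then divide by the vehicle mean for the same siRNA. Check that knockdown has not altered the mitotic fraction. Loss of H3K9me2 is no substitute readout, because that pool is hundreds of times larger.

Decision: Expect MSK2 depletion to prevent the rise and MSK1 depletion to spare it. Two hours of pretreatment with 5 µM SB747651A should also prevent it. Results are not uniform across laboratories, so confirm this pattern in your cells before committing to a knockout.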